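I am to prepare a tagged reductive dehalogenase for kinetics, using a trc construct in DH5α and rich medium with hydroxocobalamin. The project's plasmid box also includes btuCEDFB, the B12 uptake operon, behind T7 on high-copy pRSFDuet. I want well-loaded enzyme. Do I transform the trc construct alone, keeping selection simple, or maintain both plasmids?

The simpler option counts something as dead because one requirement is missing. Such handicaps can leave plenty of function, especially in something abundant. I remember that an unusual kinase can stay about half active without its supposedly essential ATP-binding lysine.

My missing requirement is T7 polymerase. With so many plasmid copies, stray host transcription might still make enough transporter, and omitting the helper would leave more of my enzyme empty.

I'll maintain both. This helper can about double cobalt loading and activity in DH5α, and switching to BL21(DE3) to drive it can lower activity substantially. I'll add 1 µM hydroxocobalamin at OD600 0.4–0.6 and include an empty-vector culture. Since loading varies widely between enzymes, I'll measure cobalt per purified enzyme, with one as full occupancy.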